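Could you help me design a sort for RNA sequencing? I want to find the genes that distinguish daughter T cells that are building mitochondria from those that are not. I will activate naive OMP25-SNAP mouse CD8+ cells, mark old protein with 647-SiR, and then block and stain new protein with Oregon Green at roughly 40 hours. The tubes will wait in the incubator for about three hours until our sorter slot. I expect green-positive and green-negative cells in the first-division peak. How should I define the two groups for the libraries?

Change the three-hour wait before you choose any gates. Essentially all live cells in that peak label for new protein. The signal starts dropping within an hour at 37°C, and after two hours or more the cells with little old label have lost their green too, because autophagy delivers the labeled protein to lysosomes. You would get two populations, but your gene list would describe a difference in turnover that you had attributed to synthesis.

1. Load a division tracker before activation, and apply 3 µM SNAP-Cell 647-SiR at about 16 hours. A day later, apply 5 µM SNAP-Cell Block, allow 30–60 minutes of synthesis, and apply 5 µM SNAP-Cell Oregon Green. Each reagent gets 30 minutes at 37°C and is then washed out.
2. Work backward from your slot so that the last wash ends as the sorter becomes free. As a precaution, do the final washes at 4°C and carry the tubes on ice.
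3. Process tag-negative and freshly blocked cells alongside. Your sample must clearly exceed both at the first reading. If it does not, try more washes or less dye first.
4. Acquire at once, gating live, once-divided cells by old-label intensity. Expect essentially all of them to be green.
5. Return spare aliquots directly to 37°C with 20 nM bafilomycin A or vehicle, and read them at 30 and 60 minutes. Include a two-hour pair with and without 1 µM CCCP as a positive control for loss.
6. For each subset, subtract the time-matched tag-negative median from its green median to get S(t). Retention is S(t)/S(0). Better retention with bafilomycin indicates lysosome-dependent loss, although you should not expect complete protection.

A rest of at least two hours would suit a separate project on the genes associated with turnover. For your question about synthesis, drop the green-negative category and collect the brighter and dimmer ends of the freshly washed population, describing them as cells with more and less new protein.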